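Autometallography is a stain used to map mercury, silver and bismuth in brain tissue, and it can reveal tiny deposits. Nevertheless, sections that it leaves blank often contain metal by laser ablation mass spectrometry, probably because only some chemical forms develop the stain. Excellent sensitivity to one form says little about the others, so screening with it discards true positives.

Users of our imaging facility face a comparable choice in projects like this one.

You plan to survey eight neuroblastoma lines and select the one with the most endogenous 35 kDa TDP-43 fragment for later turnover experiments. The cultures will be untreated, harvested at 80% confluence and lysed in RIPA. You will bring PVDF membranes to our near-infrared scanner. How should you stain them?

This is also a screen whose target comes in several forms, and any form that the detector neglects will be scored as missing. Your antibody takes the stain's place, with intact TDP-43 as the readily seen deposit. You could get beautiful 43 kDa bands and still reject useful lines. The resemblance is in the outcome, as the reason for antibody differences here is unknown.

We suggest starting with the mouse monoclonal Abcam ab57105. The common choice, Proteintech 10782-2-AP, can detect full-length protein while missing the basal fragment, even though its immunogen overlaps that fragment. Incubate at 1:1,000 overnight at 4°C, and use a near-infrared anti-mouse secondary.

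The evidence is limited and labs' results are mixed, so try both antibodies on two of your lysates first. Inspect an overexposed view for the fragment, check that the bright band doesn't spill into it, and rank the lines from unsaturated fragment signals divided by the loading control.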